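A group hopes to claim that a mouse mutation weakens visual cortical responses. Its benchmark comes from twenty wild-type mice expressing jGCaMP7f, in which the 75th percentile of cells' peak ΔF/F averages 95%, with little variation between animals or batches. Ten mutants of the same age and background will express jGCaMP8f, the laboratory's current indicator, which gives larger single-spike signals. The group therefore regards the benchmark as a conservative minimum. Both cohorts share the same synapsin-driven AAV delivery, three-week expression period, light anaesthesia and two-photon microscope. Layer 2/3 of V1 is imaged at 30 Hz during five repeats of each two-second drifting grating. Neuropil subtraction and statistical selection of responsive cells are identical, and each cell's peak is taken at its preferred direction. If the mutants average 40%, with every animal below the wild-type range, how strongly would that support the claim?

With every mutant below the range of twenty wild types, I am not worried about chance. The benchmark is stable across batches, and age, background, delivery, anaesthesia and analysis all match. That leaves genotype and indicator, which change together, so the claim depends on whether jGCaMP8f really would give at least 95% in a normal mouse.

The reason offered is its larger response to one spike. Yet the measurement is the peak during a two-second grating at the preferred direction, taken from the more responsive cells, which will generally fire many spikes. That peak depends on how the individual transients add up. For sustained firing below saturation, the signal scales roughly with firing rate multiplied by the size and duration of each transient. Since jGCaMP8f decays considerably faster than jGCaMP7f, less fluorescence remains when the next spike arrives. Its greater sensitivity to single spikes also does not guarantee a higher ceiling during bursts, because ΔF/F depends on resting brightness and dynamic range.

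How far could that move the result? As an illustration, a transient one and a half times as large but lasting a third as long would give half the sustained signal. That would turn 95% into about 48% with no change in firing, which is close to the mutant value. Sampling at 30 Hz may also blunt the faster peaks slightly. Even identical selection rules could admit more weakly active cells with a more sensitive indicator, pulling the 75th percentile down. All of these effects would apply to every mutant, so the clean separation between animals does nothing to exclude them.

I cannot predict the exact wild-type value with jGCaMP8f, and the mutation may well have an effect. But I have no grounds for calling 95% a minimum, and I would regard the 40% as very weak support for the claim. I would image wild-type littermates with jGCaMP8f, interleaved with the mutants, and claim weaker visual responses only if the mutants fall below that group.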